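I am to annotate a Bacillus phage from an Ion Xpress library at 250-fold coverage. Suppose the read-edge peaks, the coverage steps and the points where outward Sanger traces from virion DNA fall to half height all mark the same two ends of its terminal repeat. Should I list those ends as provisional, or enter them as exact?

Thin coverage would be the usual worry, but 250-fold is ample. What makes me pause is that my confidence rests on agreement, which is cheap when all the measurements pass through one fallible step. Two inhibitors can both suggest that no calcium enters a neuron, probably because both are judged in the cell body while entry occurs in the branches.

My equivalent would be relying on the library alone. Ion Torrent peaks and steps can sit together about 75 bp inside a true end, for unknown reasons, making the repeat look short.

But that deception requires all my evidence to come through the library, and the Sanger template is virion DNA. Those traces halve where one repeat copy physically stops, and they cover both ends. I'll enter the positions as exact and calculate the repeat length from them.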